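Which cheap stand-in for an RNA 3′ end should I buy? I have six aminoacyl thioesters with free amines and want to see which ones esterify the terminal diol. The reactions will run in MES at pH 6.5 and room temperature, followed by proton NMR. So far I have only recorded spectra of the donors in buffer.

The usual pick is AMP because it resembles an RNA residue, but its phosphate monoester strongly suppresses this reaction, inviting false negatives. The extra charge probably raises the diol's pKa.

Buy unprotected adenosine. It reacts comparably to phosphodiesters like RNA's terminal residue, and its 5′-OH is barely acylated. Use 20 mM, or 2 mM if solubility demands, with 200 mM thioester. After at least a day, divide the summed ester H1′ integrals by the total H1′ integral. Not every lab sees the same pattern, so check with AMP in a parallel tube.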